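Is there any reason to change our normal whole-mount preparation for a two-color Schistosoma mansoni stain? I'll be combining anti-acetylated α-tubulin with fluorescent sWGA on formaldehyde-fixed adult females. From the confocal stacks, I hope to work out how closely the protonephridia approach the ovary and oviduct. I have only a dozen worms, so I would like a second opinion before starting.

Your normal preparation, with Proteinase K, suits this job. The time to abandon it is when you need synapsin or tubulin in the nerves of cercariae. There the treatment reduces synapsin staining and often wipes out neural tubulin labeling, while the surviving protonephridial signal makes the specimen look fine.

You have adults, and your targets are excretory and reproductive structures. Those label clearly with acetylated α-tubulin antibody and lectins after digestion. Even the neuropil still takes up sWGA, should you want it as a landmark. Phalloidin would be a reason to omit the enzyme in adults, but it isn't in your panel.

Take the fixed females through 10 minutes of Proteinase K at 2 µg/mL and complete your usual post-fixation and rinses. Block, apply the antibody, secondary and lectin according to your regular schedule, then wash and mount. Image both channels through the depth of the ovary and oviduct so that you can measure separations in three dimensions. Go ahead and digest all twelve.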